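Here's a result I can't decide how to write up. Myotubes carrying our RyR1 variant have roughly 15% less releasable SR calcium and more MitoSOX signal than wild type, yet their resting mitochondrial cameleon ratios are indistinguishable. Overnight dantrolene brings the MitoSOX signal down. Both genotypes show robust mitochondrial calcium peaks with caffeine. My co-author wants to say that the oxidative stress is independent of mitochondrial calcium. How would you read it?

I'd read it as consistent with RyR1 leak driving oxidative stress, with mitochondrial calcium's role unresolved. Equal resting ratios don't exclude differences during activity, and a cameleon that reports caffeine peaks may still miss a small rise from a slow leak.

I'd write: "Variant myotubes showed a dantrolene-sensitive increase in MitoSOX fluorescence without a detectable change in resting mitochondrial calcium."

To claim independence:

1. Knock down MCU, confirm that the mitochondrial caffeine peak is suppressed, and repeat MitoSOX. A persisting genotype difference would support your co-author.
2. Compare matrix calcium during spontaneous or electrically evoked activity, since caffeine may saturate the sensor. If that matches too, recheck resting levels with the more sensitive mito-R-GECO1. Its brightness also depends on expression and pH, so calibrate each cell's minimum and maximum and check matrix pH.
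3. Check membrane potential with TMRM, including after dantrolene, because it affects MitoSOX loading.

If you only have time for one, do the knockdown.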